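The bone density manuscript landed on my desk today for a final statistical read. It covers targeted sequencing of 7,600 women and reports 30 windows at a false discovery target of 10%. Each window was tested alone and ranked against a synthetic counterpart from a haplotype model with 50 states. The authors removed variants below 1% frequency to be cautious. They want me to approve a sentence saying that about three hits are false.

I cannot approve it yet. Hidden Markov model knockoffs combined with marginal tests can admit too many false windows, and common variants are affected too, so the frequency filter offers no protection. Plausibly, real null windows track nearby causal variants better than their copies do.

I will request a rerun with sequential regression knockoffs, which are better calibrated for these tests. After clustering tightly linked variants, we predict each dosage from correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the prediction. We make five sets jointly and score them exactly like the real data, adjusting for ancestry.

What decides the sentence is a check of generator and score as a pair. I need hundreds of realistic traits simulated from known variants in these women, each passed through the full pipeline. I will average the share of selections containing no causal variant, with empty lists contributing zero, at several distance tolerances.

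There is no general multiplier for repairing “three.” Without a rerun or simulation, the paper must say that 10% is nominal and the true rate may be higher.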